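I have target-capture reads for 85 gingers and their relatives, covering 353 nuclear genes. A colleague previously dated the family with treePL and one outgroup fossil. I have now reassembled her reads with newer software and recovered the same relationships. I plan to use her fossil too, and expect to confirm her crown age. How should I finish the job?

Don't count on confirming it. Processing alters relative branch lengths and can move an age by tens of percent while relationships hold. Bootstrapping one alignment cannot reveal that.

Reproduce her pipeline, then align your assemblies with both her aligner and a codon-aware one. Filter each alignment at 15%, 50% and 80% of genes per sample, protecting taxa that define the crown and fossil nodes. Keeping the calibration fixed, redo branch lengths, smoothing cross-validation and bootstrap dating for every version. Prefer the soundest dataset, but lead with the sensitivity range across all defensible runs.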